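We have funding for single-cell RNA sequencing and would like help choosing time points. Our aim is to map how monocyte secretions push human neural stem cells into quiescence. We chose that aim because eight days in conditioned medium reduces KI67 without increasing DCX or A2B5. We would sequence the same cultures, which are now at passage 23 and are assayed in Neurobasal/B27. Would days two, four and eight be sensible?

Confirm quiescence before paying to sequence it. Your staining pattern can also arise when Neurobasal/B27 conceals a differentiation response, and lengthy expansion can eliminate the glial part altogether.

Stain another eight-day experiment first, using cells from before passage 10 in KnockOut DMEM/F-12 with 2% B27, beside the same cells in Neurobasal/B27. Use one conditioned batch, with cell-free and differentiation-inducer controls throughout. If DCX or A2B5 rises, build the time course around early differentiation in the responsive medium. If neither rises despite working inducers, pursuing quiescence is reasonable.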